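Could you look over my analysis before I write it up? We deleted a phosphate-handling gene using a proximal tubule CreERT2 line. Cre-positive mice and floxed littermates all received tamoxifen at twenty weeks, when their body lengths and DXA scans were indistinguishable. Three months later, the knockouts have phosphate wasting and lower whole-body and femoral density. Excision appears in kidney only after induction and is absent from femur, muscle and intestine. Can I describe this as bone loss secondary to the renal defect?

A hasty review would call your whole-body result confounded by vertebral malformation, which would misread your design. That concern arises with constitutive drivers such as γGT-Cre, where limited evidence shows that spine can recombine despite a negative long bone. Those crosses call for separate spinal PCR, radiographs and tail scoring, because embryonic deletion might have changed how the backbone formed.

Your deletion began at twenty weeks, long after the vertebrae were patterned, in animals that matched their controls. You can proceed with the standard analysis.

Fit final density against genotype, baseline density and sex, accounting for litter, and report the genotype coefficient with its confidence interval. Do this for whole-body and femoral values separately. Both groups received tamoxifen, so its own effects on bone are balanced. Present serum phosphate, urinary phosphate, PTH and FGF23 alongside the scans.

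Loss of density in an excision-negative femur, together with phosphate wasting, supports your wording. List the tissues you tested, noting that spine was not among them. You do not need an embryonic reporter cross or a malformation survey.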